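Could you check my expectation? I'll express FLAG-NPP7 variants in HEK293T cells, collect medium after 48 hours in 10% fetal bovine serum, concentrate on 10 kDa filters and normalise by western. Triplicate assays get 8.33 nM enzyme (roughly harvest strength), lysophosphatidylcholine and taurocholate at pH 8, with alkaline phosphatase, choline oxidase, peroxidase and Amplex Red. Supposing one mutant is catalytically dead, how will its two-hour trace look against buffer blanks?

Let's draw the chain. NPP7 releases phosphocholine from lysophosphatidylcholine, phosphatase converts that to choline, and the oxidase and peroxidase turn choline into fluorescence. Anything else supplying choline joins the same chain, so we need to ask what comes along with our mutant.

The HEK293T cells might release interfering enzymes, but their contribution is probably small beside that of the serum. Fetal bovine serum contains autotaxin, a lysophospholipase D that cuts this very substrate directly to choline and works well at pH 8. At roughly 100 kDa, it stays above the filter with NPP7. Concentrating and then diluting to harvest strength therefore puts us back near 10% serum protein, with autotaxin plausibly at around nanomolar levels. Taurocholate may slow it, but we can't count on complete inhibition. Even a rough turnover of a few per minute would yield hundreds of nanomolar choline over two hours, which Amplex Red can detect.

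We also carry over free choline. The medium starts with tens of micromolar, and a tenfold concentration followed by dilution could leave roughly a few micromolar. That would give an early rise that levels off, whereas autotaxin gives a continuing slope. Buffer blanks contain neither, and normalising by FLAG western makes matters worse for a poorly expressed mutant, because we add more medium.

So we should expect the dead mutant to climb clearly above the buffer blanks, probably with an early jump followed by a steady rise, and it could be mistaken for a partly active enzyme. Our proper baseline is empty-vector medium, processed identically and matched for the amount of concentrate added. A dead mutant should overlay that. Omitting substrate will reveal carryover, and an autotaxin inhibitor should reduce the continuing slope. For cleaner measurements, we should collect in serum-free medium and exchange the buffer, or purify on anti-FLAG resin.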